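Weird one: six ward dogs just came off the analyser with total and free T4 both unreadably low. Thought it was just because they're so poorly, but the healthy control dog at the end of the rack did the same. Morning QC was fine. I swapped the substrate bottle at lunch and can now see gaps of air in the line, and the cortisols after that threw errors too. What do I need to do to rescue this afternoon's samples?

Air in the substrate line is the likely culprit, and the samples should be fine.

1. Stop the run, hold all results since lunch, and cap and refrigerate the sera.
2. Check that the bottle is the right substrate, in date and at operating temperature.
3. Reseat it, tighten the fittings and prime until bubble-free. Returning air suggests a leaking connection or blocked vent.
4. Run T4, free T4 and cortisol controls. If they fail, try another bottle, then call service rather than recalibrating.
5. Once they pass, rerun the healthy dog, then everything since the swap.

Check the raw counts too: missing substrate gives little signal, which competitive assays normally report as high or an error. If T4 still reads low, check the reagent and sample pipetting. Serum keeps overnight refrigerated, or freeze it for longer delays.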